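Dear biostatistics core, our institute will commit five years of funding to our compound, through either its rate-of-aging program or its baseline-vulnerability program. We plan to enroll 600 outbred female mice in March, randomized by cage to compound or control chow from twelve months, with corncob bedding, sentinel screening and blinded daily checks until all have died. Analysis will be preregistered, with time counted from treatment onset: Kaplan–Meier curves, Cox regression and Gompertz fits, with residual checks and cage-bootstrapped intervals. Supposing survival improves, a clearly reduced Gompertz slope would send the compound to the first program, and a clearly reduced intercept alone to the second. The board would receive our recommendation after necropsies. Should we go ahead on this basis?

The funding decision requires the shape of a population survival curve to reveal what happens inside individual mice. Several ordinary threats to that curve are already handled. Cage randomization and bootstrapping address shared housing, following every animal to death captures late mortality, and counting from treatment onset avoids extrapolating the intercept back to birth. Would the curve have the same shape if the study were repeated, however? Sharing one intake, season and husbandry makes the comparison fair, but those conditions may still influence when the compound prevents deaths. Slope and intercept trade off against each other. For the same overall benefit, extra early deaths in the treated arm raise the intercept and flatten the slope, while unusually few do the reverse. Another cohort could therefore reproduce the hazard ratio and still point to the other program. Cage-bootstrapped intervals cannot warn of this, however narrow they are, because they contain no variation between cohorts.

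The frequency of such reversals is uncertain, but five years of funding should not rest on an untested split. Run the study to establish the survival benefit, and withhold the program assignment until a separately enrolled and separately fitted cohort shows slope and intercept effects of similar direction and size.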